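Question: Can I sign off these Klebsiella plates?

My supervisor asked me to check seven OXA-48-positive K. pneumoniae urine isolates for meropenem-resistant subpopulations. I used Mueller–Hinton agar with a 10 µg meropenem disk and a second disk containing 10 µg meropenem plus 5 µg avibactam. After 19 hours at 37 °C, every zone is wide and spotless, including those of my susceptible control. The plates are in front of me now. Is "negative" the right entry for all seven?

Best answer: Write "undetermined" and give those plates another 21 hours. OXA-48 producers can look spotless overnight and then show colonies inside the zone, so stopping now risks false negatives.

Photograph and measure everything first, because only today's diameters count for susceptibility categories. Tomorrow, hold each plate beside its photo and look closely, as there may be just a few newcomers. If you find discrete colonies and they are K. pneumoniae, report "positive at 40 hours". If there are none, report "screen-negative at 40 hours". List the OXA-48 result separately.

Make sure the control goes back too. If its zone stays clean, meropenem decay alone is an unlikely explanation for late growth. If it doesn't, start over. Your second disk helps as well, since colonies that are absent from the combination zone probably depend on an enzyme that avibactam blocks.

The ideal duration hasn't been established, and late colonies aren't proof of heteroresistance. Confirm promptly with population analysis profiling and minimum inhibitory concentrations for colonies and parent. A negative screen doesn't show that treatment will work.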